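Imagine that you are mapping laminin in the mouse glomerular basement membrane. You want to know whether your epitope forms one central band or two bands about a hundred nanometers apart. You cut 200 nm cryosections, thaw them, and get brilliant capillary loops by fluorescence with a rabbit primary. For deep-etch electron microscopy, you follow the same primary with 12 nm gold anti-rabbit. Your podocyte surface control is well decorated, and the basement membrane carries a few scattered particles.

If you wrote down that laminin is scarce and unlayered, you would be mistaking a limit of detection for biology. A few particles cannot reveal bands, and the fluorescence tells you that the primary binds. Most likely, the bulky gold reaches the podocyte surface but hardly enters cross-linked matrix, even in a section this thin.

So plan on three layers. After blocking with IgG-free BSA, and no goat serum, apply your primary overnight in the cold. Wash, and add unconjugated goat anti-rabbit IgG, starting with two to three hours at your fluorescent secondary's concentration. Wash again, give gold anti-goat at about 1:15 for two hours, then wash and fix in glutaraldehyde. That middle antibody may find buried primaries and give the gold more places to attach.

We have only limited, qualitative evidence for this, so count particles per length of membrane beside a two-layer section and controls missing the primary or the bridge. You lengthen the linkage by up to about 10–15 nm. Accept that for bands a hundred nanometers apart, because a short linkage is worthless without particles.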